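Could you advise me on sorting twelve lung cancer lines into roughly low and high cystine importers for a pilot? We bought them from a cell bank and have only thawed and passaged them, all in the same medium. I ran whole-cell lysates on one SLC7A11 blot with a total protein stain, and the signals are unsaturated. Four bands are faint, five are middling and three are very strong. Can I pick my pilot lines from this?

A whole-cell blot counts SLC7A11 whether or not it has reached the surface. That matters when the protein is added from a construct, because it then tends to give less uptake than its band suggests, probably through competition for SLC3A2. Your cells have only been thawed and passaged, so all their SLC7A11 is endogenous, and in such lines abundance broadly tracks uptake.

Go ahead with the blot. Subtract background, divide each band by its lane's total protein signal, and rank the lines. Take your likely low importers from the four faint ones and your likely high importers from the three strong ones.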